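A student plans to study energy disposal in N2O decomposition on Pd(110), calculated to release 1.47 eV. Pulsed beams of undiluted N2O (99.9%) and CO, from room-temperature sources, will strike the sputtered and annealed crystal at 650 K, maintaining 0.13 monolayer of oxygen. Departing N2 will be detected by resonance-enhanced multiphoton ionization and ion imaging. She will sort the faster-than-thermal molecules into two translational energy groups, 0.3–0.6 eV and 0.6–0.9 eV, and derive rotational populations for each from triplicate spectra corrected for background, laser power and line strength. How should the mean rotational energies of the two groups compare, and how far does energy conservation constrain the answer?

The faster group has a lower ceiling on its rotational energy, but it need not have a lower mean. Energy conservation allows the two means to be similar, or either to be larger.

The 1.47 eV is shared among N2 translation, rotation and vibration, and the surface with its adsorbed oxygen. Subtracting translation leaves 0.87–1.17 eV for the slower group and 0.57–0.87 eV for the faster. These limits are slightly soft because the crystal can contribute thermal energy, with kT about 0.056 eV. With a rotational constant of about 0.25 meV, even 0.57 eV permits J of roughly 47, so both groups can be rotationally very hot.

Could N2 impurity in the beam scatter from the crystal and distort those populations? It makes up at most 0.1% of the beam and arrives with less than roughly 0.1 eV. Even after full accommodation at 650 K, it would average only about 0.11 eV, with a few percent of that trace exceeding 0.3 eV. Its contribution to either group is negligible.

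The spectra will therefore show how the reaction divides its energy. If vibration and the surface took a fixed share, the faster group would have roughly 0.3 eV less rotational energy. Similar means would show that extra translation comes at the expense of vibration or the surface, while a higher mean in the faster group would suggest that the same repulsive push drives both translation and rotation.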